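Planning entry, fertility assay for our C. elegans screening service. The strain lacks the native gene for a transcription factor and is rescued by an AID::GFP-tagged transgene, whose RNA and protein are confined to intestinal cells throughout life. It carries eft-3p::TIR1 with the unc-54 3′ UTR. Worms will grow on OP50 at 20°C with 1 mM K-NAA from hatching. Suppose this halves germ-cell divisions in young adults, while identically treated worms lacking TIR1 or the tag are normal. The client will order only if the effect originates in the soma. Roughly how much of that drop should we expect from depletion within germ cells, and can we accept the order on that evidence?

Auxin-induced degradation removes a protein only where the tagged target, TIR1 and auxin meet. Assigning an effect to a tissue usually rests on restricting TIR1, because the target is typically tagged at its native locus and present in many tissues. The eft-3 promoter with the unc-54 3′ UTR is a somatic driver, but a low level of germline activity would be hard to exclude. For a broadly expressed target, that could undermine the assignment.

Here, however, the target supplies its own restriction. The native gene is absent, and the only source of the factor is a transgene whose RNA and protein remain in the intestine throughout life. Even abundant TIR1 in germ cells would have no tagged factor to destroy. The intestine does export material to oocytes, notably yolk, but the stated confinement excludes transfer of this factor or its message, as well as an earlier germline pool.

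The treatment itself could also reduce divisions. K-NAA might affect the worms or their bacterial food, TIR1 might act on unintended proteins, or the tag might weaken rescue. Treated worms lacking TIR1 are normal, which argues against both compound toxicity and a defective fusion. Treated worms lacking the tag are also normal, which argues against off-target degradation. Any auxin-independent loss of the fusion would still occur in the intestine.

Exposure from hatching leaves the mechanism open, since intestinal depletion could impair nutrition, slow development or alter a signal to the gonad. Each of these routes nevertheless begins in somatic cells, which is all the client requires.

Essentially none of the drop should be attributed to depletion within germ cells, because they contain no target. Accept the order on this evidence, with no further controls. Given the stated expression pattern, confidence is high that the effect originates in the soma, specifically the intestine.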